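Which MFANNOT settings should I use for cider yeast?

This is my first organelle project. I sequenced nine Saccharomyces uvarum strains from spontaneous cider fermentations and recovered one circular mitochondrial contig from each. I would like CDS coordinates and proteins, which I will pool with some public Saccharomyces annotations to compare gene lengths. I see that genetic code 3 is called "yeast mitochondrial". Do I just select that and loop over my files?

**Accepted answer**

Use code 4 to find the genes, and code 3 only to translate them.

With code 3, MFANNOT reads AUA as methionine and also allows it as a start, although AUA initiation has not been established for yeast mitochondrial genes. The AT-rich DNA ahead of your genes offers plenty of AUAs, so many 5′ ends would land too far upstream and inflate the lengths you want to compare. The additions are in frame, so tests for missing genes and internal stops will still pass.

1. Run every contig with `-g 4`. Codes 3 and 4 have identical stops and both read UGA as tryptophan, so this will not break your reading frames.
2. Settle the translation code. For S. uvarum it is 3. If you add unfamiliar species, infer theirs with Codetta or conserved alignment positions. Threonine at CUN points to 3, and leucine points to 4. Some yeasts with threonine at CUN may need a custom table that keeps AUA as isoleucine.
3. Extract the exons at the code 4 coordinates, join them in coding order and orientation, and translate with code 3. In Biopython, that is `cds.translate(table=3)`.
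4. Throw away MFANNOT's own proteins, which are wrong at every CUN and AUA, and set `/transl_table=3` in your exported records.
5. Curate the public annotations the same way before pooling, or differences in annotation may look like differences between strains.
6. Check that each core gene opens with AUG, and compare aligned N-termini and lengths with curated homologs. Suspect any overhang that begins at AUA before the conserved methionine. Look separately for truncations, readthroughs and wrong introns, which switching codes will not repair.

Base composition suggests that false extensions run from a few to a few dozen residues, but that is only an estimate. You can measure yours by running both codes and comparing starts. If you have direct evidence that a gene uses an alternative start, follow that evidence.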